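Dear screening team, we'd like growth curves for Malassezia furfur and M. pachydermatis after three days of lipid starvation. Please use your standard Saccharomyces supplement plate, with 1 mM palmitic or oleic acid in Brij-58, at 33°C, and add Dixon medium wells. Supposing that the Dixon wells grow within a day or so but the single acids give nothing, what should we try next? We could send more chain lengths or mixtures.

Death during starvation would be most people's first thought, but growth in Dixon would rule that out. Consider instead what the failing wells would share, which is a delivery system developed for another organism. When that is the obstacle, each new nutrient sent by the same route just adds another false negative.

On our plate the route is Brij-58, in which starved cells of both your species fail to grow on these acids. The reason hasn't been established. A wider panel could leave you believing that they need complex lipids, when either acid is enough.

We would keep the acids and switch to 1% Tergitol NP-40, preferably from the first run. We'll warm and filter 10 mM stocks in 10% Tergitol, then dilute them tenfold. As the evidence covers only one strain per species, we'll run yours in both detergents, with and without palmitic acid. Tergitol should give good growth with the acid and none without it.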